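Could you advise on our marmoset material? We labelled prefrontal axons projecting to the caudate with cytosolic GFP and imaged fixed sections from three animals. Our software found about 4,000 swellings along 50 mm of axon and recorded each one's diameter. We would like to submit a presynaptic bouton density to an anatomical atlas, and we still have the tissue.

Most people would start by keeping only the large swellings. However, even large ones can lack synapses, and a cutoff cannot recover synapses between swellings.

Instead, match some imaged axons in volume electron microscopy. Determine what fraction of detected swellings is synaptic (p) and what fraction of all presynaptic sites the software found (s). Multiply your 80 swellings per millimetre by p/s, carrying both uncertainties.

Existing calibrations conflict and may not transfer to marmosets, so verify locally. Failing that, submit the raw swelling density with a range covering declared assumptions about both fractions.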